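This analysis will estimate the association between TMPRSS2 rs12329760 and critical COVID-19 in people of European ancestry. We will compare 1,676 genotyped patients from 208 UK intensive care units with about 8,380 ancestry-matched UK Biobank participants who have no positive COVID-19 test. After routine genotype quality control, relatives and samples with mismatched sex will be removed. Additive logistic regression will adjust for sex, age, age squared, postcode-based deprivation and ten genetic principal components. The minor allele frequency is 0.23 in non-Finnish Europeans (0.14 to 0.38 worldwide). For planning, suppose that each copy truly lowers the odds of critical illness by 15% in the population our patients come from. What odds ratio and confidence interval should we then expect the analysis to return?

Let's start with what case-control regression was built for: cases and non-cases drawn from one population and measured in the same way. We can check our samples against each requirement.

Our controls aren't proven resistant, and some would become critically ill if infected. To dilute the effect appreciably, those people would need to be a sizeable share of the controls. At roughly one percent, they barely move the odds ratio.

Are we sampling one population? The worldwide frequency range is wide, but we have restricted to Europeans, matched ancestry and adjusted for principal components. An odds ratio of 0.85 takes the allele frequency from 0.230 in controls to about 0.202 in cases. Residual structure or Biobank volunteer selection is unlikely to approach that 2.8-point gap. Separate genotyping could also introduce bias, but for a common variant passing quality control, it should be much smaller than this.

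Now we count alleles. We expect about 679 minor and 2,673 major alleles in cases, against 3,855 and 12,905 in controls. Summing the reciprocals and taking the square root gives a standard error of 0.047 around a log odds ratio of −0.163.

So we should expect an odds ratio of about 0.85 per copy, with a 95% confidence interval of roughly 0.78 to 0.93, perhaps slightly wider after covariate adjustment. That gives us roughly 90% power at a two-sided 0.05 threshold, although genome-wide significance would be unlikely.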